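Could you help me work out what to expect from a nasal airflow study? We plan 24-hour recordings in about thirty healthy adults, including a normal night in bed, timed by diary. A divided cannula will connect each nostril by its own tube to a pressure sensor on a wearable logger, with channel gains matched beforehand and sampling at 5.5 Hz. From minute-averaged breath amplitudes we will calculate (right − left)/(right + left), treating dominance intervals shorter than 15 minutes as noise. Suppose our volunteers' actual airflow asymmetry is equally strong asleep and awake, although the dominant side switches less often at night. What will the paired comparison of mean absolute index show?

Your sensors respond to pressure at the prongs, so anything that silences one channel looks like dominance. Lying on a tube could do that selectively at night. However, a line ending at a pressure sensor carries almost no flow, so partial squashing barely changes the signal. It takes a nearly complete seal or a displaced prong. If the usual absolute index is roughly 0.4, losing one channel for 5% of the night adds only about 0.03. A substantial false difference would need an hour or more per night in many volunteers, which is unlikely with a secured cannula and would show as flat traces.

Pressure also rises roughly with the square of flow, exaggerating asymmetry. That applies in both states, though, and your ratio largely cancels the shallower breathing of sleep. Slower switching shouldn't matter much either, provided you take each minute's absolute value before averaging, since opposite sides then cannot cancel.

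I would expect similar mean absolute indices asleep and awake, with a paired difference near zero. The slower nighttime switching should appear separately, as longer dominance intervals.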